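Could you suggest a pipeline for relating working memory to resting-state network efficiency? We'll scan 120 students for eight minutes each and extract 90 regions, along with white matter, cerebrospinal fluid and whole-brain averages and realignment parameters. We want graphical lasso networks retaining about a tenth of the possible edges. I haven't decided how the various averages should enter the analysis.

The decision to watch is where a widely shared nuisance goes when the final estimator uses shrinkage. It is tempting to hand it over with everything else, since partial correlations condition on all the other inputs. But shrinkage can restrict how much any input accounts for, so the adjustment may be mostly nominal.

Your whole-brain average invites that shortcut, and a memory association could then reflect who keeps still. Graphical lasso metrics depend on motion at about 5–25% density, with few effects only in denser graphs. Supplying the global signal as another node leaves that dependence intact, while removing it beforehand lessens it. The evidence is from young adults, and shrinkage remains just a possible explanation.

First regress out drift, white matter, cerebrospinal fluid and 24 motion terms: the six parameters, their previous values and the squares of both. Next regress each region on the global signal and pass only the residuals to graphical lasso. Save a version without global regression too, as it can distort differences between people. Tune individual penalties to matched densities across roughly 2–50%, and check efficiency against mean framewise displacement in both versions. Finally, fit efficiency ~ memory + mean displacement + mean connectivity.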